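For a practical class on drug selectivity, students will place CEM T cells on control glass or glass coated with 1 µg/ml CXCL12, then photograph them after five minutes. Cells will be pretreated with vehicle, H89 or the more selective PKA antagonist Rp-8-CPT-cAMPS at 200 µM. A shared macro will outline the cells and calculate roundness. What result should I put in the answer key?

Best answer: Inconsistent tracing by beginners won't be an issue, since the macro draws the outlines. The complication is that your drugs differ in more than selectivity, because one competes with a signal that the cell can turn up.

The more of that signal a stimulus produces, the more drug it takes to achieve the same inhibition. A highly selective compound can thus look inactive against a process that depends on its target.

H89 competes with ATP, and the Rp compound with cAMP. The textbook says that Gi lowers cAMP, but CXCL12 gives CEM cells a quick, modest rise, at least partly through calcium. Expect both drugs to round the resting cells, but only H89 to block deformation, probably because the extra cAMP displaces the antagonist. Your class would take this as proof that H89 acts through another kinase, which it doesn't establish.

Add slides coated at 0.3 µg/ml, where the same antagonist treatment, 200 µM for 30 minutes, does reduce deformation. Check beforehand that vehicle-treated cells respond clearly on them. Have students subtract each treatment's roundness on control glass, so that resting effects aren't counted as blockade. The key should read: "The antagonist fails on the strong coating but works on the roughly threefold weaker one. When it affects only resting cells, reduce the stimulus before attributing H89's action to other targets."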